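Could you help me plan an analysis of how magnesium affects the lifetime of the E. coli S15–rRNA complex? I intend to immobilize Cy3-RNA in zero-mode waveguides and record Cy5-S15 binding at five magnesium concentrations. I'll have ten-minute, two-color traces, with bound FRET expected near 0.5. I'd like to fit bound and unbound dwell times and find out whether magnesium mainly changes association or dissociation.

Your rates will depend on how you call the dwells, so make a donor drop a condition of every event. In this system, some traces have an acceptor signal that drifts upward with no donor response. That inflates A/(A + D), where A is acceptor and D is donor intensity. A midpoint cutoff can then invent events, shortening your waiting times, or join neighboring events, lengthening your lifetimes.

Before fitting, work through these steps.

1. View the channels together and mark traces where only the acceptor wanders. The midpoint remains fine for well-separated states whose background-subtracted baseline stays safely under it.
2. Mask stretches where the donor blinks or bleaches to background. Otherwise, these losses can imitate binding.
3. Find D0, the unquenched donor level, in each marked trace. The median of its upper plateau is a reasonable first estimate.
4. Convert every frame to M(t) = A(t) × [D(t) − D0]². This stays small until the donor changes, even under a bright acceptor.
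5. Count frames as bound above a single threshold for that trace. Stray signal boosts M during binding, so take your reference from events with the least of it. Start at one eighth to one quarter of that reference, the calculated value for a frame occupied half the time, as long as this exceeds the noise.
6. Plot the assignments over the intensities. Each arrival should show the donor falling as the acceptor rises, and each departure should show the reverse.

This automates assignment for S15, though whether it is more accurate than setting FRET cutoffs by hand is unsettled. Manual scoring with the same inspection is also acceptable.

Apply the same rules at all five concentrations, treating dwells cut short by masking or the movie's end as censored. Then fit the verified bound dwells for dissociation and the waiting times for association, dividing the latter rate by protein concentration.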